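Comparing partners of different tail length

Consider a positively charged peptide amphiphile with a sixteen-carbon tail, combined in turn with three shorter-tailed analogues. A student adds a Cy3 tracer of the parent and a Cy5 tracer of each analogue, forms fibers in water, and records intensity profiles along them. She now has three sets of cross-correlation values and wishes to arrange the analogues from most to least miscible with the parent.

A tracer is a different molecule from the monomer it represents. Its dye may disturb packing differently in each analogue, so uniform labeling does not guarantee a fair comparison. Low loading and attachment far from the β-sheet segment do not guarantee one either.

The student should prepare all three pairs in both dye orientations and compare the means and distributions separately. No general size of the effect is established. An orientation effect comparable to the differences among analogues, or any change in order, disqualifies the images as a ranking.

Two measurements on unlabeled, fully assembled fibers should determine the order. The first is circular dichroism across compositions at constant total concentration. Mixing is suggested when the signal departs, beyond replicate error, from the straight line joining the pure signals. The second is deuterium exchange. Equimolar and pure fibers are diluted 100-fold into D2O, where they must remain intact, and each monomer is followed by its mass from minutes to days. Converging kinetics suggest mixing, whereas persistently distinct kinetics suggest segregation. Agreement between these measurements supports a qualitative order.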